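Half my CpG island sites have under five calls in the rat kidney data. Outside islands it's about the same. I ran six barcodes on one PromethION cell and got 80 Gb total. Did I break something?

No, that's just what this much data should give. The rat genome is about 2.7 Gb, so 80 Gb split six ways is about 5x per animal. At that average, chance alone leaves about 44% of sites with fewer than five reads, and unclassified reads and filtered low-confidence calls take it to half or more. Seeing the same thing inside and outside islands argues against any GC bias, and 80 Gb is a respectable yield for one cell.

Do check that your pileup combines the two strands of each CpG (--cpg with --combine-strands in modkit), although your numbers suggest it already does. Look at yield per barcode as well, in case one or two animals are well below the roughly 13 Gb average.

If your question is about islands or promoters, you can use the data now. Sum the methylated and total calls across each region for each animal, without first dropping the low-coverage sites, since that would discard useful data. An island with 50 CpGs gives around 200 calls, though they still come from only about five molecules, so treat the animals as your replicates and expect to detect only large differences. DSS with smoothing or dmrseq will let you search for regions at this depth, and global methylation estimates will already be solid.

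If you need individual CpGs or subtler changes, aim for 20x or more per animal. That is about 320 Gb in total, or three more cells like this one, while one more would bring you to about 10x and noticeably improve the regional analysis. Run all six on each cell, rebalance the pool toward the weaker barcodes, and keep the same basecalling model so the BAMs can be merged. A nuclease wash and reload when pore activity drops usually adds yield. If you only care about islands and promoters, adaptive sampling on those regions with a few kilobases of flank can give several times the depth from a single extra cell.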